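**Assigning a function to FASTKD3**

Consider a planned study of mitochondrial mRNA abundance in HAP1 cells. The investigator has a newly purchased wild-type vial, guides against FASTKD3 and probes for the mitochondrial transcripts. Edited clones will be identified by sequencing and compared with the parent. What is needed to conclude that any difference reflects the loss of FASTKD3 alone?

Sequencing cannot show which relatives are expressed. HAP1 lacks detectable FASTKD2 in some laboratories and expresses it in others, so this knockout could leave two members missing. Before editing, measure all six FASTK members in your stock by RT-PCR and immunoblot against an expressing line, such as 143B for FASTKD2. Afterward, blot the family and related machinery, since FASTKD5, for example, can fall. Confirm changes by rescue or another clone. If anything besides the target is absent or altered, change the background or restrict the conclusion to it.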